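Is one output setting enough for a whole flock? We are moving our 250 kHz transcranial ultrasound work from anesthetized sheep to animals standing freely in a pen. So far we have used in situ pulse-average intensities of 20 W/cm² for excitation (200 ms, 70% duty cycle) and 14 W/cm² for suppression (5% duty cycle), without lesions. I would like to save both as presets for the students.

You will need a pair of presets for each sheep. Once awake, most may jerk or shake their heads at those levels, including with the 5% duty cycle. Nobody knows exactly why, and it need not mean pain, but an absence of lesions cannot predict it.

Ahead of data collection, try five excitatory bursts and, separately, about ten seconds of suppressive pulsing. Whenever the sheep reacts, reduce the intensity and try again. Save the level at which it remains calm, and use that for its off-target controls. Many will land around 5 W/cm² in situ, a quarter to a third or so of your current values. The odd animal may need far less.

Warn the students that a dramatic twitch during excitation is more likely disturbance than successful motor stimulation. Real effects are subtle. Suppression at tolerated levels can still appear as a small, reversible fall in contralateral muscle activity during steady walking, so verify it by electromyography.

The evidence is thin, so repeat the checks if you change restraint, frequency or beam path.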